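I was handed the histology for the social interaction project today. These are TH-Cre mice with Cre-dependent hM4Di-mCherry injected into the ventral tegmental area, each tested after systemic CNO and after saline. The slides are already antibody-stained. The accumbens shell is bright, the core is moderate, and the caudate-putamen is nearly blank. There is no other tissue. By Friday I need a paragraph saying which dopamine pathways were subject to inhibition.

My first impulse is to list the bright regions. But this mCherry is attached to the receptor, so a blank caudate-putamen only tells me that little receptor is detectable there. Transduced cells could still send axons there, and CNO acting in the midbrain could reduce their output. Antibody amplification doesn't close that gap.

For a projection map, I need unfused mCherry mice with the same serotype, promoter, titer, volume, coordinates and expression time. I'll request them. I'll verify similar cell-body labeling, look for nigral spread, and process matched striatal sections with identical staining and imaging. Any additional territory will count as potentially affected, while matching maps would support preferential accumbens targeting.

Can I estimate the missing fibers meanwhile? No, the evidence for underreporting is only qualitative. I shouldn't even write "mainly mesolimbic," and "spared" would require release measurements with and without CNO.

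For Friday, I'll write: "Receptor staining was strongest in the accumbens shell and sparse in the caudate-putamen. Since the fusion may leave axons undetected and systemic CNO reaches cell bodies, dorsal projections may also have been inhibited."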